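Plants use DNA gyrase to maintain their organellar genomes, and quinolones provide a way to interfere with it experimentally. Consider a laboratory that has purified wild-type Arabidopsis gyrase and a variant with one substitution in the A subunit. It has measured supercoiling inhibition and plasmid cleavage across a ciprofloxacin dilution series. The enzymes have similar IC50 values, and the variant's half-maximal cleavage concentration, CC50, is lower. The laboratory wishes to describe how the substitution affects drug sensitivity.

A cleavage curve has a position and a height. CC50 gives the position, while the rise above baseline gives the amount of breakage the drug can induce. When that rise collapses, an enzyme can resist a poison even though its CC50 has fallen. An unchanged IC50 offers no reassurance, since a drug can block catalysis while trapping few cleavage complexes. Both dimensions must therefore be measured.

Begin with equal enzyme and DNA concentrations, and increase the drug until cleavage stops rising. Assay each preparation without drug to ensure that weak cleavage does not simply reflect inactive protein.

Next, measure the appropriate product. Ciprofloxacin induces double-stranded breaks, so quantify linear plasmid; for a drug that induces single-stranded breaks, quantify nicked plasmid. Record the product as a percentage of input DNA. Never set each enzyme's maximum to 100%, because this forces strong and feeble responses to the same height.

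Fit each enzyme separately to

cleavage = baseline + A × c^h / (CC50^h + c^h),

where c is drug concentration, h is the Hill slope and A is net maximal cleavage. The baseline is that enzyme's own drug-free value. It can account for a tenth or more of the DNA, so an uncorrected plateau may be mostly background.

Then calculate A(variant)/A(wild type) and its uncertainty across replicates. Give little weight to a CC50 from an almost flat curve.

Classify the variant as sensitive when plateau and potency are both preserved. A much lower plateau, on the order of fivefold or more, or a markedly higher CC50 supports biochemical resistance. Describe lesser reductions as partial responses. If only the half-maximal values are available, leave the classification open until the gels can be measured.

These magnitudes rest on a few bacterial enzymes and are not validated cutoffs. Where possible, test the conclusion in otherwise identical plant cells, remembering that another sensitive target could conceal resistance.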